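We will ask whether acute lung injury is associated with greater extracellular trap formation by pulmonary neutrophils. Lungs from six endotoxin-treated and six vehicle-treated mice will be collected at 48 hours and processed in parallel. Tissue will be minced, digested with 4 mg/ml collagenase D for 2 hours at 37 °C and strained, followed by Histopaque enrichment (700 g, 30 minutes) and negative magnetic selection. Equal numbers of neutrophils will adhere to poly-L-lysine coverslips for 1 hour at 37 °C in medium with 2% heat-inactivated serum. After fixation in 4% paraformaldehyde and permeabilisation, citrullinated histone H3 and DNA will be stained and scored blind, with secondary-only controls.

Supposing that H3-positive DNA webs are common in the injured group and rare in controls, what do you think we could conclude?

Let's imagine we reached the wrong conclusion with clean secondary-only controls and blind scoring. Those check the staining and counting, so we'd look back to the four or more hours between lung and fixative. Could digestion, spinning and sorting have produced the webs?

Handling can certainly activate neutrophils, but our vehicle cells go through the same steps and rarely make webs. Handling alone therefore can't explain the gap. It would have to act much more strongly on cells from injured lungs, which is plausible because recruited neutrophils are primed. Yet that greater responsiveness is itself an injury-associated difference in trap formation. It limits what we can say about where the traps formed without undoing the association. Indeed, webs already present in the lung would mostly be lost during straining and sorting, so those we score probably formed on the coverslip.

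Could we instead be comparing differently selected cells? Inflammation changes neutrophil density, and control lungs supply mainly neutrophils from their blood vessels, whereas injured lungs add many that have entered the tissue. That shift in population is part of the injury response. For the gradient to manufacture a common-versus-rare contrast, it would have to discard trap-prone cells mainly from the controls. If anything, we'd expect it to lose activated, low-density cells from the injured group, narrowing the gap. Plating equal numbers also removes the simple explanation that injured lungs contain more neutrophils.

So we can conclude that endotoxin lung injury is associated with greater trap formation by isolated pulmonary neutrophils, with no stimulus added beyond isolation and plating. Citrullinated H3 on DNA webs supports calling them NETs. We should report this as an increased tendency measured ex vivo. A further claim about how many traps were present in the living lung would need staining of promptly fixed tissue.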